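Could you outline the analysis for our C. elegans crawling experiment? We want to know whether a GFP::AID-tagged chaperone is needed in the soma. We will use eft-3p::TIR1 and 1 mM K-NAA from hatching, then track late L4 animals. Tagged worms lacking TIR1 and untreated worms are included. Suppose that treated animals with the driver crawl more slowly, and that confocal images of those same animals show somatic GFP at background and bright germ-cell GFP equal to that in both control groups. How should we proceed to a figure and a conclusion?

The usual approach is to compare treated and untreated worms and credit the difference to the soma. Its weakness is that eft-3p::TIR1 can also deplete germline protein when auxin treatment is prolonged, leaving the site of action unclear. Results are not uniform across labs, so the matter has to be checked in the strain and conditions actually used.

Your images supply that check. They come from the animals you track, and the germ-cell signal is bright and undiminished. It also matches the worms without TIR1, so the driver has not lowered the baseline in the absence of auxin. You can go ahead with the ordinary analysis.

1. Calculate mean crawling speed for each animal, using the same tracking settings throughout. Make sure that all groups are at late L4, since a developmental delay could itself change speed.

2. Summarise the speeds by plate and by independent experiment, so that worms sharing a plate are not treated as separate repeats of the treatment.

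3. Estimate the effect of auxin in the driver strain, and compare it with the effect of auxin in the strain without TIR1. The difference separates chaperone depletion from any response to the chemical itself. Give it with a confidence interval.

4. Plot the background-subtracted somatic and germ-cell fluorescence beside the speeds. Readers will then see both that depletion worked and that the germ line kept its protein.

5. State the dose, the start of exposure and the stage in the legend, because the sparing you measured applies to those conditions.

You do not need extra driver strains for this question. They would become useful if you later wanted to distinguish muscle from neurons. Keep eft-3p::TIR1, and if the slowing holds against the controls, conclude that normal crawling requires the chaperone in the soma.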